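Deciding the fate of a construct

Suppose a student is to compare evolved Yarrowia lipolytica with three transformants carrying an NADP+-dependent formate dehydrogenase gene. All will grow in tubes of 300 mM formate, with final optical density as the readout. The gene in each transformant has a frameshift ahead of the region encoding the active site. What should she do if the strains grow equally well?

Equal growth can deceive when the enzyme works. In one evolved lineage of this yeast, oxidative stress conceals the benefit until an antioxidant is supplied. The frameshift, however, leaves these transformants without a functional added enzyme, so protection has no benefit to uncover. The ordinary negative verdict holds. Any repaired version will merit a check of reactive oxygen species, since the effect of additional NADPH on them varies from lab to lab. For the present clones, she should skip the antioxidant retest and either correct the reading frame or abandon the construct.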